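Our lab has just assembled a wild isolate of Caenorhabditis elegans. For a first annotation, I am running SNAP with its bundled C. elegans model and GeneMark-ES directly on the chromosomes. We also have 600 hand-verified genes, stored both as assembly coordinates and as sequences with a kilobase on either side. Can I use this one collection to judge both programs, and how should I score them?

Neither program learns anything from your 600 genes. SNAP is loading a finished model, and GeneMark-ES estimates its parameters from the chromosomes themselves. Had you been training finders on those excised sequences, the kilobase margins would deserve a comparison of lengths for each program, because they would shape its picture of intergenic DNA. Here they never enter a model, so one collection serves for both.

Run the two programs over the full assembly and compare their calls with your stored coordinates. Consider only the stretch from start codon to stop codon of each verified gene, as predictions beyond it may be real genes you haven't checked. Accept an exon when both of its edges agree with the reference. Report accepted exons as a share of reference exons for sensitivity, and as a share of predicted exons in those stretches for specificity.

If you need complete proteins, also count the genes whose entire coding structure is right. There is no need to export anything again.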